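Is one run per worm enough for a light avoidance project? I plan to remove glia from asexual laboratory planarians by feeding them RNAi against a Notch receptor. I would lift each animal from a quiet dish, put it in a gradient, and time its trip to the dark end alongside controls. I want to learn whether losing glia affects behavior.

**Best answer:** In asexual Schmidtea mediterranea, most of the phototaxis defect from notch-1 RNAi appears only after sustained stimulation. Rested knockdowns find the dark in two or three minutes, just behind controls. Shake them under light for 20 minutes and they lag or fail, while controls carry on normally. Your single run would miss that.

Give both groups two runs, logging position every minute for five minutes. Between runs, use an orbital shaker at 50 to 100 rpm for 20 minutes, with an LED shining from 25 to 30 centimeters away. Hold water temperature steady and keep transfers equally brief. Run a few unshaken animals twice as well. Compare how much each group changes, counting the worms that never finish.

Then check the glia. If they are gone, their absence is the likeliest reason for a deficit, though pinning it on them takes evidence that does not involve Notch. If they remain, troubleshoot the RNAi.

If you keep another species, pilot this first and expand only if it separates the groups. If yours is S. mediterranea, go straight to the two-run design.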